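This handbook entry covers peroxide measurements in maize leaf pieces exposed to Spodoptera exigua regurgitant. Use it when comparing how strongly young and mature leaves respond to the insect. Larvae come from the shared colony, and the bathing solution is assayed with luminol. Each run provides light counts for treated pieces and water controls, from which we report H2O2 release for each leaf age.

Regurgitant can dim the light that reports the response. Crude Mythimna loreyi secretions do so even at 1:500 and can mask the burst in rice. The evidence is limited to that pairing in a tube luminometer, so steps 5 and 6 are essential for maize.

1. Feed late-instar larvae on maize for at least three days before collecting, because diet may affect the regurgitant. Set some aside as a crude reference.
2. Remove debris at 14,000 × g for 10 minutes at 4°C. Record the volume for dosing later. Spinning leaves dissolved inhibitors in place.
3. **Dialyze the unheated supernatant with a 3.5 kDa membrane.** This step matters most, since it lets small inhibitors escape while holding large elicitors. Heat is unlikely to help, and dilution weakens both. Start with an overnight run in abundant cold water, changed several times.
4. Save the liquid inside the tubing, record its volume, and store aliquots at −80°C to avoid repeated thawing.
5. Test detection without leaves. Read water, crude and dialyzed regurgitant at working strength after five minutes, with and without 2 µM H2O2. Divide the light gained by spiking each sample by the light gained in water. If the dialyzed ratio stays far below one, extend dialysis and prepare standards in that material.
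6. Confirm that rested maize pieces respond, starting at 1:100. Add (assay volume / 100) × (recovered volume / starting volume), so that swelling does not reduce the dose.
7. Measure each leaf age and its water controls before treatment and at about one, three and five hours, because one early reading may miss the rise. Convert with H2O2 standards and subtract the initial value.
8. Report responses as those to the high-molecular-weight fraction. Maize responds to fatty acid conjugates, which dialysis can remove.

Repeat step 5 whenever the insect, diet or detection format changes.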